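A microscopist who sees one bright RNA spot in a nucleus naturally assumes that the active gene lies beneath it. Yet in fetal muscle, H19 RNA often gathers far from both gene copies, possibly by migrating there. Locating the gene takes a separate DNA stain, because where something collects need not be where it was made.

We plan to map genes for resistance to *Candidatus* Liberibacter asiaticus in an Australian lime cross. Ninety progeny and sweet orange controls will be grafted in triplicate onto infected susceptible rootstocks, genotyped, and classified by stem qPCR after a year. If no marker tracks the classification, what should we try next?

The classification assumes that material found in one place originated there, although a producer is attached nearby. Anything mobile can defeat that assumption. Bacterial DNA is our RNA spot, and multiplication our active gene. The rootstock probably supplies bacteria, detectable alive or dead, so resistant progeny may be scored susceptible, weakening real associations.

Rescore before adding markers. Stems can be positive to the tip on scions with negative leaves and budwood that transmits nothing, so stem Ct cannot define susceptibility. Our independent evidence must come from the plant's behaviour. Test midribs and young flush repeatedly. Graft two apical budwood pieces onto healthy sweet orange, testing its leaves at 12 and 24 months. Finally, cut scions to 5 cm above the union and test new leaves after 30 days. Provided the controls turn positive, repeat the mapping with these scores.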